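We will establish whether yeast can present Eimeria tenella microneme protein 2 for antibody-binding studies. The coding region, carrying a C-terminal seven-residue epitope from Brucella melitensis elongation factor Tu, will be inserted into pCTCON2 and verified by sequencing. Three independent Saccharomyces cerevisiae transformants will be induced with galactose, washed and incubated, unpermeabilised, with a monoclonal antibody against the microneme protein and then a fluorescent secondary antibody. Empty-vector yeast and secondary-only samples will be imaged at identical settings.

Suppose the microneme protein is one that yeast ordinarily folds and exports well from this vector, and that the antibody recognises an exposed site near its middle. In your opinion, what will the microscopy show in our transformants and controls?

I'll follow the protein from the moment the cell meets galactose. It is made as an Aga2p fusion, enters the endoplasmic reticulum, folds and becomes disulfide-linked to Aga1p, which anchors it in the wall. I take the host to be the usual Aga1p-expressing partner for this vector, such as EBY100, since the protein is said to export well in this system.

Could the extra seven residues change that journey? To abolish the signal, they would have to cause misfolding, retain the protein inside the cell or cover the antibody's site. A peptide this short is not a membrane anchor, and there is no reason to expect it to act like the HDEL retention signal. It sits at the C-terminus, while the antibody binds an exposed site near the middle, and this vector routinely carries a C-terminal epitope anyway. A modest change in brightness is possible, but loss of display is unlikely.

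Next the cell is washed out of galactose and waits through two antibody incubations. New synthesis tails off, but the protein already outside is covalently attached to the wall. Ordinary staining buffer will not reduce those disulfides, wall-anchored protein is not readily internalised, and the cells hardly divide during staining. The antibody should therefore meet the protein still in place, without needing to enter the cell.

I expect all three transformants to show clear fluorescence around the cell periphery, appearing as rings in a central focal plane. Brightness will vary, and some cells and young buds will be unstained, as is normal with plasmid loss and uneven induction. Empty-vector and secondary-only samples should show only faint background, apart from an occasional dead cell. That pattern would show that the yeast presents the tagged microneme protein with this epitope accessible for antibody binding.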